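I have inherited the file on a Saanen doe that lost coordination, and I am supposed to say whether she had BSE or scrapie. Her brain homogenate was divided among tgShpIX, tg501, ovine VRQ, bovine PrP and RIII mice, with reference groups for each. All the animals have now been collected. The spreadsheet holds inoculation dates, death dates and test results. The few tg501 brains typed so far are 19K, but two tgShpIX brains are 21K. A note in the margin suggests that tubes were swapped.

I shouldn't assume a swap. Those two lines express the same ovine ARQ PrP, yet uniform 19K in tg501 doesn't predict tgShpIX. Even reference BSE can give 21K there, very roughly one brain in six. Expression level or genetic background might be responsible, but nobody has proved either. Nor can I call BSE from 19K, since scrapie produces it too, especially in bovine PrP mice.

First I'll confirm that every group received the same homogenate. Then I'll blot each positive brain by itself and tally 19K, 21K and mixed patterns against that line's references. Any 19K keeps BSE open for now.

The deciding comparison is how well the isolate transmitted to each host. After dropping negative mice lost before day 100, I'll multiply the fraction positive in each line by a score for the mean survival of its positives. That score is 1.00 under 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 beyond that. I'll keep the two ARQ lines separate.

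If efficiency in VRQ mice falls below that in both ARQ and bovine PrP mice, I'll flag her isolate as BSE-like, despite those two high bands. I'd expect BSE to do well in the latter hosts and poorly in VRQ.

Then I'll check glycosylation in the bovine PrP brains. Mostly diglycosylated PrPSc fits BSE, while a much less glycosylated 19K fits scrapie. The RIII mice give me another check, as BSE should be 19K there and scrapie, even the CH1641-like kind, should be 21K.

I'll write "BSE excluded" only if efficiencies and blots both indicate scrapie. Disagreement, or weak transmission everywhere, means inconclusive. These expectations have a narrow basis, so I need to see whether our own references meet them. My report must also say that low titre can distort the profile and that BSE–scrapie mixtures are untested.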